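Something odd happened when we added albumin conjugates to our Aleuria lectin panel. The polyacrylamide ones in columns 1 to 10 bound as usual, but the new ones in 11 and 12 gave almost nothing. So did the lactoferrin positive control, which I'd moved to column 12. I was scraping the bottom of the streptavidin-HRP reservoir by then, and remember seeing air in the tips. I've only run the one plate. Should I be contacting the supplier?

Not yet. Columns 11 and 12 almost certainly got too little streptavidin-HRP. Your lactoferrin failed too, and the air in the tips explains both, so the new conjugates haven't had a fair test.

Repeat it with your usual conditions and a few changes:

- Make about 12 ml of streptavidin-HRP for a full plate at 100 µl per well, and check the tip levels on each draw.
- Put the albumin conjugates in the early columns, beside a polyacrylamide one that worked.
- Run lactoferrin at both ends, so any fading across the plate is obvious.
- Include unconjugated albumin as a negative control.

If everything binds, carry on. If only the far lactoferrin fails despite full volumes, check the washer and whether those wells are drying out.

If both lactoferrin controls work and the albumin conjugates stay blank, confirm that they contain fucose, then try coating at 1 to 10 µg/ml overnight at 4°C on a high-binding plate. An antibody to the glycan will tell you whether they have stuck. If they're still negative, contact the supplier with those results and ask for the lot's sugar loading.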